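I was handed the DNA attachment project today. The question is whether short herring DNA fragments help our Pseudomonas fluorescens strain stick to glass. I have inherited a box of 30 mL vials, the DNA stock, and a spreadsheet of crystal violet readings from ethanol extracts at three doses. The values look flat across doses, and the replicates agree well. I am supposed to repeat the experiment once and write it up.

What does a flat line establish here? It shows that similar amounts of dye dissolved in ethanol. To read that as similar staining, I must assume that every dose gives up the same share of its dye. Yet DNA could change the layer's density or composition, and any extra stain might just stay on the glass. Good replicates would never warn me. The old vials are gone, so my repeat has to measure what ethanol leaves.

1. I will set up every dose and the untreated control, along with uninoculated blanks for each, since DNA itself binds the dye.
2. I will wash three times with water, stain for two minutes with 0.05% crystal violet, and wash three times again.
3. I will shake gently for an hour with 5 mL of ethanol, checking that it reaches the whole ring, and read at 570 nm.
4. I will drain and keep the vials, recording their color against white paper.
5. I will add 5 mL of 10% (v/v) acetic acid to every vial, however clean it looks, and read against the acid at 570 nm after an hour. This is the step I cannot skip. If any color survives, all groups get further rounds until readings approach the blank.
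6. I will make standards in both solvents, because their raw absorbances are not interchangeable. Each fraction's mass is blank-corrected absorbance × dilution factor × volume / standard-curve slope.
7. I will report both fractions, their total, and recovery, which is ethanol mass divided by total mass.

The evidence for unequal retention is limited, and the line may stay flat. I will write "unchanged" only if the confidence intervals for differences in totals exclude a meaningful effect, which I should define now. If totals rise, I will still need microscopy before claiming that more cells attached.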